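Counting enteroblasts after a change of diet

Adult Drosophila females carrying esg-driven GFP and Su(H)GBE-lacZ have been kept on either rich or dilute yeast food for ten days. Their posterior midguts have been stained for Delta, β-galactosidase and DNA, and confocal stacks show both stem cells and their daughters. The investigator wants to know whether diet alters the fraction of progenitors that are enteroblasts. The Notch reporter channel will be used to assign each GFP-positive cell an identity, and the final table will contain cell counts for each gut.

Keep Su(H)GBE-lacZ and count the labelled cells in the usual way. Enteroblasts have strong Notch activity, which this reporter marks well.

A different choice is needed when the quantity of interest is baseline Notch activity within stem cells. Su(H)GBE-lacZ leaves that weak activity at background, so measuring it calls for E(spl)mβ-lacZ, with Notch RNAi to confirm the source of the signal. Here, however, the reporter only assigns identities for a count, and dark stem cells make that task easier.

Image the same gut region with the same settings for both diets. Set a positivity threshold above staining background, and score the stacks blind to diet. Among GFP-positive progenitors, count β-galactosidase-positive, Delta-negative cells as enteroblasts and small Delta-positive, reporter-negative cells as stem cells. Record ambiguous cells separately, using one rule throughout.

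For each gut, divide the number of enteroblasts by the total number of GFP-positive progenitors. Compare these fractions between diets, treating the gut as the unit of observation, and report the outcome as a difference in progenitor composition.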